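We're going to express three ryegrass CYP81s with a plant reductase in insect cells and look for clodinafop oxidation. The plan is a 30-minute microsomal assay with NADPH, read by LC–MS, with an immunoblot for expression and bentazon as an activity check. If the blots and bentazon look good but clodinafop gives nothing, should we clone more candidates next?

You would be changing enzymes without knowing whether your method can register this reaction at all. Evidence that a protein is present and works on something else leaves that open, because the conditions needed to see turnover vary with the substrate.

Clodinafop gives particular grounds for doubt. In yeast, some wheat CYP81s yield nothing from it as microsomes but form a little oxidized product in living cultures. Nobody knows why, although longer contact is a possibility. Your insect cell preparations may behave similarly, in which case you would abandon good candidates.

Try intact cells first. Feed expressing cultures clodinafop for 24 hours, checking that they tolerate it, and treat reductase-only cells identically. Compare the media by LC–MS. If a known clodinafop oxidizer is available, run it in both formats. Even a small confirmed product above background would rescue a candidate, whereas blanks without a working clodinafop control remain provisional.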